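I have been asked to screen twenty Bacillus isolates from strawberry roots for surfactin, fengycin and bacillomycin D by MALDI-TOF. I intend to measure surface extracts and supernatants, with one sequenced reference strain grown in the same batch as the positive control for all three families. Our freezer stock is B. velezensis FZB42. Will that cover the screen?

A reference strain makes a risky control when the only grounds for expecting its peaks are its name or its genes. B. subtilis 168, for instance, has the surfactin cluster and shows no surfactin. But my stock is FZB42, and that very strain has been shown chemically to make surfactin, fengycin and bacillomycin D. It already is a confirmed producer of everything I am screening for, so there is nothing else to order. I will inoculate it with the root isolates and use it as the control for all three.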